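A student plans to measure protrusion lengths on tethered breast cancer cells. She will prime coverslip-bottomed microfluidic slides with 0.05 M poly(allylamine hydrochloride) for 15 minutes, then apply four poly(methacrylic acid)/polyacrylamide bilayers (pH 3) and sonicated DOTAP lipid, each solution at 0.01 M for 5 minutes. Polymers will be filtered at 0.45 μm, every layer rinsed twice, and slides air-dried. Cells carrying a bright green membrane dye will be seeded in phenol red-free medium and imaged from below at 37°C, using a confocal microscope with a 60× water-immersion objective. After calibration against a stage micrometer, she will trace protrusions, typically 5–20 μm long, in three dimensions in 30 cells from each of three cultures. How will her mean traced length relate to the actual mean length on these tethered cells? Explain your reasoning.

The stage micrometer and the cells are viewed under different conditions, so the question is whether any difference changes the scale or hides part of a protrusion. One difference is the coating, which might absorb or scatter light. To shorten the traces, it would have to dim the tips below detection. A primer, four bilayers and a lipid deposit should be roughly tens of nanometres thick, however, and none absorbs appreciably at visible wavelengths. Filtering and rinsing remove most scattering debris. A slight loss of signal would neither alter magnification nor conceal brightly stained tips.

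A second difference is depth. The micrometer calibrates only the horizontal plane, so any axial distortion would not cancel. With an oil objective focused into medium, this could stretch vertical distances by roughly 15% or more. Here the immersion water and medium have nearly identical refractive indices, about 1.33 to 1.34, so focus travel matches actual depth to within about 1%, with the correction collar set for the coverslip and temperature. Viewing through the cell body adds only a modest local error. Blur leaves endpoints uncertain by roughly 0.2–0.3 μm laterally and up to 1 μm axially, which is small for most protrusions of 5–20 μm.

Finally, living protrusions can move during a stack. Tethering holds the cell body in place, and each protrusion occupies only part of the stack. Residual waving may distort an occasional trace, but a substantial bias would require micrometres of false length to be added or lost consistently, which is unlikely with reasonably brisk acquisition.

Her mean traced length should therefore closely match the actual mean on these tethered cells, with a rough expected discrepancy of several percent. No correction for the coating or for axial scaling should be needed.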